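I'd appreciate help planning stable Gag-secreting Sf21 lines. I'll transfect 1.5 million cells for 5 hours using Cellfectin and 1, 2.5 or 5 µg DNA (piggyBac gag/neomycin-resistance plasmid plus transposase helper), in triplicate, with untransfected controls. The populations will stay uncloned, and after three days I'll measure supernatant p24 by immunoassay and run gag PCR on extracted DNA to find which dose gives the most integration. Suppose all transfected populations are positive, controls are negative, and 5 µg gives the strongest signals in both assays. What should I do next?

It is tempting to conclude that 5 µg gave the most integration. At day three, however, the cells still hold abundant unintegrated plasmid, which both expresses Gag and serves as PCR template. More DNA would give stronger signals even if nothing had integrated, and untransfected controls cannot reveal that.

Keep all three doses and add donor-only transfections without transposase. Select with G418 at a concentration that kills untransfected cells, and compare resistant colony counts from equal platings. Passage the pools for roughly three to four weeks, then measure p24 per cell and gag copy number, confirming integration by transposon–genome junction PCR. So far, you have shown delivery and expression, and the best dose for integration remains unknown.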